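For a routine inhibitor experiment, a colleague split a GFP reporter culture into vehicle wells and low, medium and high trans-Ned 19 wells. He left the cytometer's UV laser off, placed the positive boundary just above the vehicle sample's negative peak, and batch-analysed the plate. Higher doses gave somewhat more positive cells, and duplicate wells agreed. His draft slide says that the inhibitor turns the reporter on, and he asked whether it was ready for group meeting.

The claim should wait. Even with the UV off, trans-Ned 19 can add its own fluorescence to the GFP channel, lifting negative cells past a vehicle boundary. This would also increase with dose and agree between wells. He should rerun the plate with identically handled GFP-negative cells at every concentration, including vehicle. The 99.5th percentile of each negative sample then becomes the boundary for reporter wells at that concentration only. Evidence for this artifact is limited, but those controls will show whether it occurs on his instrument.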